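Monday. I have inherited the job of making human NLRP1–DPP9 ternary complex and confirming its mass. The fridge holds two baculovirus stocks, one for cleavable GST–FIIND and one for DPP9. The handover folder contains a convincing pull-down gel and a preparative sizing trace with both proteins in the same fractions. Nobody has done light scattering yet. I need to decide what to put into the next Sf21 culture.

I need a whole FIIND plus another UPA, so where would that come from? Autocleavage will hardly supply any, because the halves stay locked together. I'll make a third stock expressing SUMO–UPA, joined exactly at residue 1213.

The folder cannot settle this. Weak binary binding would produce both results, then fall apart on the analytical column, leaving DPP9 dimer at roughly 200 kDa.

Findings elsewhere vary, so I'll grow cultures with and without SUMO–UPA and compare them by SEC–MALS. I'll believe in ternary assembly when an early peak near 250–265 kDa requires that third stock.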